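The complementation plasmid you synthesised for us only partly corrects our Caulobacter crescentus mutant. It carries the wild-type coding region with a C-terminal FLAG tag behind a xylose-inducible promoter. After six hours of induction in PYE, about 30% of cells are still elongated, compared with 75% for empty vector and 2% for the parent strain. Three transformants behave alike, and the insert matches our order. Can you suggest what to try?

I would first adjust the timing and level of induction. The drop from 75% to 30% shows that the protein has activity, and six hours is only three or four generations in PYE, so cells that were already elongated may not have divided or been diluted out. Grow the strain overnight with xylose, dilute into fresh inducing medium and score at an OD660 of about 0.3. Try 0, 0.003, 0.03 and 0.3% xylose, bearing in mind that Caulobacter consumes it, so low doses can run out.

Run the parent carrying the plasmid through the same series, because an excess of many division and cell cycle proteins also causes elongation. If the parent elongates, or rescue peaks at an intermediate dose, use less xylose or integrate a single copy at the xylX locus. If rescue improves with both dose and time, simply maintain the strain with xylose from the transformation plate onwards.

Should rescue plateau, the FLAG tag is the next suspect. It can obstruct an interaction or mask a C-terminal degradation signal, as found in several Caulobacter regulators, including CtrA. Restore the stop codon before the tag and compare the two plasmids directly. An anti-FLAG blot will show whether full-length protein accumulates, but not whether it works. If only the untagged version rescues fully, use that or try an N-terminal tag, provided there is no signal peptide.

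If untagged protein also falls short, express it in single copy from its native promoter, since the xylose promoter won't reproduce cell cycle timing. Check too whether the gene lies in an operon, as your mutation may reduce downstream expression, in which case you will need to supply those genes as well. The fallback is to repair the chromosomal allele, and any elongation that remains then points to a second mutation.

For each comparison, keep antibiotic selection on and measure a few hundred cells. A few very long cells among normal ones suggest leftover filaments or plasmid loss, while a general shift suggests inadequate activity.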